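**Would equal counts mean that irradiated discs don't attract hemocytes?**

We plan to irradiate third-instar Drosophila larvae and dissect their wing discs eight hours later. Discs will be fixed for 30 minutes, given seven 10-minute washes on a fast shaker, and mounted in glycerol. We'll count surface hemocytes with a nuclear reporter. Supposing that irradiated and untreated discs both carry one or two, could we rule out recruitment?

**Best answer**

Not yet. You're counting things that sit on the outside of a specimen, after handling that could dislodge them. Whenever recovery depends on staying attached, the handling helps to decide the result. In crabs, one molting hormone is concentrated in easily lost parts of its storage organ, so an incomplete dissection can pass for hormone release.

Your shaker could likewise strip both groups, making real recruitment look absent. That happens with discs undergoing cell competition, although labs' results are mixed and you'll need to check it for irradiation.

Don't respond by dropping the washes. Unwashed discs carry a highly variable load of loose hemocytes, which can also hide a difference. Recruited cells probably grip harder, so the greater loss from controls under moderate washing is your signal.

Start with three or four 10-minute washes in PBS with 0.1% Tween-20, rotating gently. Mount both groups after each of zero to five washes, alongside a known recruiter such as discs with Myc-overexpressing clones. Choose a point where controls are low and consistent while that recruiter keeps cells, and repeat your comparison there with fresh larvae.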